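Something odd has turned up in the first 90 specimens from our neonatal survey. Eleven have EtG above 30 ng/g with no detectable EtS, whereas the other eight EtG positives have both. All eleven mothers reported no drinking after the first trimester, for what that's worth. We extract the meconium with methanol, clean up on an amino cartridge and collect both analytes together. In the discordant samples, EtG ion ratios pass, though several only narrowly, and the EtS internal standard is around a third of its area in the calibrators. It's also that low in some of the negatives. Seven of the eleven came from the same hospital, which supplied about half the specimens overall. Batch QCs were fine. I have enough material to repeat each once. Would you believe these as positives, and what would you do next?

I'd call them unconfirmed for now, though several may well be real. There are three explanations worth testing, likeliest first:

- The EtG is real and EtS is being missed. EtS is usually much lower in meconium, and a third of the internal standard signal roughly triples its detection limit. Low areas in negatives suggest a general method problem.
- An interference is inflating EtG, especially where ratios barely pass. Different chromatography should resolve it.
- EtG formed after collection, which bacteria can do if ethanol is present. Check wipes, hand gel and time to freezing at all sites, since seven of eleven from that hospital is compatible with chance.

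Don't spend the repeats on the unchanged method. First spike several blank meconiums before and after extraction and compare with neat standards. Low EtS in both means suppression, needing better retention or cleanup. Low EtS only in those spiked before means loss, so try more eluent with fresh ammonia.

For suppression, try separate elution, since collecting both together also releases meconium interferences. Elute EtS with 5:95 ammonium hydroxide (25% stock)/acetonitrile, which, unlike methanolic ammonia, leaves EtG and interferences bound. Then wash with 1% formic acid in methanol, elute EtG with 3% and evaporate the eluates separately. Sorbent brands may differ, so check every fraction using spiked meconium.

Meanwhile, reinject leftover extracts on a different column chemistry, monitoring EtG 221 to 75, 85 and 113. Then repeat the eleven with the improved method, alongside some concordant positives and negatives.

I'd believe those where EtG holds and EtS appears, and reject those where EtG disappears. Report confirmed EtG alone separately, giving prevalence with and without it. Maternal self-report can't settle this, as underreporting is common.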